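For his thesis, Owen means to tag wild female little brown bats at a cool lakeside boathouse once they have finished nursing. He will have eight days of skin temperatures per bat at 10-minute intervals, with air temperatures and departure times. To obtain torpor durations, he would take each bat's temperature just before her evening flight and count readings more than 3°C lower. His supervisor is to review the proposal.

The supervisor's review explains that some wild female little brown bats at a cool site, including some that have finished nursing, read cold right up to departure. Owen's cutoff would then be too low and would miss cold stretches.

He should plot every trace with air temperature and departures, marking the departure reading, mode and 80th percentile. He should choose an anchor on the warm plateau, above about 32°C, subtract 3°C and score runs of at least two lower readings. He should also report daily minimum skin temperature and how durations vary between anchors.

"Can I count on the percentile?" Owen asks. "What if that comes out cold too?"

"It's workable, but it hasn't been shown to beat the others. Unless over about a fifth of her readings are warm, it sinks, giving cutoffs in the 20s. If all three are cold, check attachment and remove faulty readings. Then try anchoring on her warm spells, though that is unproven. If she has none, flag her hours as unreliable and see whether your conclusions stand without her."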